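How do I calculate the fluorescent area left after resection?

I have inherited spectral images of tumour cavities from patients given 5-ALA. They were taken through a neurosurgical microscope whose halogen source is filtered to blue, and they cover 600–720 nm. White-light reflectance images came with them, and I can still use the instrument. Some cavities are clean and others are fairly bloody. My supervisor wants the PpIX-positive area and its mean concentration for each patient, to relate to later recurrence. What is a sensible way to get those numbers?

Unmix each spectrum with a linear baseline that is free to tilt up or down, and count a pixel only when its PpIX amplitude exceeds its own uncertainty bound.

You might expect the baseline to fall, as autofluorescence does. With a filtered lamp, though, reflected light that escaped the filter can dominate and make it climb, even after dark and response corrections. Forbidding that climb inflates the errors and probably shrinks faint amplitudes. You would lose the dim pixels that determine your area.

Use the model F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60. Only a and the photoproduct weights cₖ get a lower bound of zero. Look for leftover structure in fits to normal tissue, glare and phantoms without PpIX, and introduce a curved term or recorded leakage spectrum only if you find some. Nobody should assume the line is optimal, and the amplitude bias is a reasoned expectation. You can size it by adding synthetic PpIX to your blanks and refitting.

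Next, take s²(AᵀA)⁻¹ as the covariance, with A the design matrix and s² the residual variance, and derive the 99.99% half-width h for a. Sum the tissue area of pixels with a > h. For figures, use opacity max(0, 1 − h/a), or zero if a is zero. Detection limits can be tens of times worse in bloody tissue, so avoid one concentration threshold and report each cavity's sensitivity beside its area.

For mean concentration, divide by Rx·Rm^p, where Rx and Rm are calibrated reflectances over 465–485 and 625–645 nm. Get the exponent, correction limits and scale from phantoms covering your absorption and scattering range. The correction is doubtful under roughly 1% blood.

Finally, check against a contact probe and against dilutions with matched blanks, demanding contrast-to-noise above three. Call the result "detectable PpIX area", because its agreement with histology has not been established.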